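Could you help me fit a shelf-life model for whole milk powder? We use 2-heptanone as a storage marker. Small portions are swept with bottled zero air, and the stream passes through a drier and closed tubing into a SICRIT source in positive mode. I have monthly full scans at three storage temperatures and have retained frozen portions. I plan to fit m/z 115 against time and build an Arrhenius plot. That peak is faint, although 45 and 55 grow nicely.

Secure the marker measurement before fitting rates, because 115 probably represents only a tiny remnant of your ketone. In very dry air, the main reagent can be m/z 29, probably N₂H⁺. It still transfers a proton, but the proton affinity gap between nitrogen and the ketone exceeds 300 kJ/mol. Almost all the MH⁺ breaks up, giving 45 and 55 just as it would in a collision cell. Looking for an NO⁺ adduct at 144 is unlikely to help. Nor should you simply fit the fragments, which 2-hexanone also gives.

1. Scan a blank from m/z 10. A strong 29 with 30 and 32 indicates dry chemistry.
2. Add air bubbled through pure water downstream of the drier, making up about three quarters of the inlet flow. Wait at least eight minutes and hold humidity constant.
3. Fragment MH⁺ from a standard near 20 V in argon and compare it with the old scans. This check matters because the mechanism rests on few compounds and one instrument.
4. Calibrate 115 and its hydrate at 133 in humid gas, remeasure the retained portions and fit those concentrations.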